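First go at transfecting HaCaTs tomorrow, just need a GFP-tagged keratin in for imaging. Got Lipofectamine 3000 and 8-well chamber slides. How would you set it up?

I'd transfect at 50 to 60% confluence with a modest dose of DNA and image 24 to 48 hours later. HaCaTs are fairly hard to transfect, especially once they form tight sheets, so expect a minority of green cells, mostly at colony edges. That's plenty for imaging.

Seed today at about 25,000 to 30,000 cells per well in 300 µL, assuming wells of 0.7 to 1 cm². Trypsinize thoroughly to get single cells, and leave the slide flat for 15 minutes before incubating so they settle evenly. Collagen coating helps on glass. For live imaging on an inverted microscope, you'll need chambers with a coverslip bottom.

Tomorrow, for each well, mix 200 ng DNA into 12.5 µL Opti-MEM, then add 0.4 µL P3000. Separately dilute 0.5 µL Lipofectamine 3000 in 12.5 µL Opti-MEM. Combine them, wait 10 to 15 minutes and add to the cells in fresh complete medium. Make master mixes, since these volumes are hard to pipette. With eight wells, I'd try 100, 200 and 300 ng DNA against 0.4 and 0.7 µL lipid to bracket that recipe, keeping P3000 at 2 µL per µg. Use the last two for plain GFP and untransfected cells. Change the medium after about six hours to limit toxicity.

Image live in phenol red-free medium, or fix in 4% formaldehyde for 10 to 15 minutes, which preserves GFP fluorescence better than methanol. Choose dim to moderately bright cells with fine filaments reaching the periphery, because overexpressed keratin forms clumps and can collapse the network around the nucleus. If most cells look like that, image earlier or replace half the plasmid with empty vector.

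If even plain GFP barely shows, try adding the complexes to freshly trypsinized cells as you seed them, before junctions form. Nucleofection is the better option if you need many more positives, and lentivirus is worth the effort if you'll be imaging this construct for months.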